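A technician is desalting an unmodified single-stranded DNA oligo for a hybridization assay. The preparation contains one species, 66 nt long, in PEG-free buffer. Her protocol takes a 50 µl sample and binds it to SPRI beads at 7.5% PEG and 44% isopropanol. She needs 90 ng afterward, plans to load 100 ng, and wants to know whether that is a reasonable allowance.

Load the 100 ng and follow the protocol as written. Output equals input times fractional recovery, so the required input is 90 ng divided by that fraction. Recovery at 44% isopropanol becomes poor for strands shorter than about 40 nt, which mostly remain in the supernatant. This strand is 66 nt long and binds almost completely, making the fraction close to one. The required input is therefore little more than 90 ng, and 100 ng leaves a modest margin for handling. Measure the eluate as usual before setting up the assay.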